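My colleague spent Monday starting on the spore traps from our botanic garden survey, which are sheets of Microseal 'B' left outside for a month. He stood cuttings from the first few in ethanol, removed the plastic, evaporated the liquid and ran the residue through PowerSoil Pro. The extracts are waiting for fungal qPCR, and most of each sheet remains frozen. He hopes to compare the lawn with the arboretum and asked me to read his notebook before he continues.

I advised him to start again from the frozen sheets and bead-beat the cuttings themselves. His procedure can lose every trace of qPCR signal, so a negative would say nothing about the garden. Neither a longer soak nor a switch to acetone is a dependable repair. His adhesive stays intact under beating, and keeping it in the tube should recover about as much DNA as free spores provide.

He should take several 3 × 1 cm cuttings per trap to allow for uneven deposition. Each goes into its own bead tube with 800 µL of lysis buffer, gently doubled over with contact only at the edges. The programme is 4.5 m/s for three 45-second cycles, with 15-second breaks. He should run it twice, icing after each run, and complete the kit with a 36 µL elution.

Validation of this approach is still narrow, so I also requested controls. He should spot serial tenfold spore dilutions on new film, dry them overnight and confirm that they roughly match directly extracted aliquots. Unspotted film and reagents alone will reveal any background.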